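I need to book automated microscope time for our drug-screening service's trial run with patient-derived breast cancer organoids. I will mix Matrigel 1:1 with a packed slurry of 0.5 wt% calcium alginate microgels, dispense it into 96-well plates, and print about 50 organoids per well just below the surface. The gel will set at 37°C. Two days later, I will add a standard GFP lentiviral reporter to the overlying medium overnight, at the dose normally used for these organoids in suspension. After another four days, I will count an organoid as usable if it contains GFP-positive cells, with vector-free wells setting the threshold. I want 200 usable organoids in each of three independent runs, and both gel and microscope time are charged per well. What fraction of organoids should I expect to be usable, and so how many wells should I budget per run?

The vector has to reach organoids that are already embedded, which would normally make me pessimistic. A lentiviral particle is about 100 nm across, and Matrigel can both obstruct and bind it. In a conventional dome, many organoids lie too deep to see much virus overnight.

My geometry is different, though. Every organoid will sit just below the surface. In water, a particle this size diffuses several hundred micrometres overnight, and even a tenfold slowdown leaves a range of around two hundred. The microgels also change the matrix as well as supporting the print. Liquid carried in with the slurry dilutes the Matrigel between them, which should loosen the network, and the printing needle may leave an easier path from above. The virus probably won't enter the beads, but it can travel around them. Poor yields in ordinary domes are therefore a weak guide here.

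Alginate is negatively charged, so it could soak up polybrene if my usual protocol includes it. That might reduce the enhancement, but I wouldn't expect strong trapping of the virus itself, whose surface is also generally negative. Calcium release seems a minor concern because the medium already contains calcium, which should also help keep the beads intact. Any background fluorescence from gel or dead cells is covered by the vector-free wells, and four days should be enough for GFP expression.

The endpoint also works in my favour, since an organoid only needs to contain some positive cells. If it exposes fifty cells and each has just a 3% chance of transduction, it has nearly an 80% chance of qualifying. Those inputs are illustrative, but they show that modest delivery can give a high usable fraction. Uniform labelling would be much harder.

I expect roughly 80% to be usable. I am moderately confident of a clear majority, though less sure of the exact figure for this patient line. At 40 usable organoids per well, five wells would only just reach 200, whereas seven would suffice down to about 57%. I will go ahead with seven transduced wells and two vector-free wells per run, making 27 wells across the three runs.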